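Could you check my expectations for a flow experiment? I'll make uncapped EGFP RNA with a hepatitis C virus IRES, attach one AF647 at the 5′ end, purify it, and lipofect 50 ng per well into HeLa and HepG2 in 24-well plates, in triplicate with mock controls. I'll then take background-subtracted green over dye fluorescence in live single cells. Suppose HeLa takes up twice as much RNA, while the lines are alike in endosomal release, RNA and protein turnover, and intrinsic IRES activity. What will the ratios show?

The obvious expectation is that the two lines will give about the same ratio. With one dye per RNA, AF647 reports how much RNA a cell has taken up, and EGFP reports the protein made from it. HeLa should be about twice as bright in both channels, so the factor of two cancels.

That would fail if the RNA saturated translation, because HeLa's extra uptake would then add dye without a matching gain in green, lowering its ratio. The amounts make this unlikely. Fifty nanograms of an RNA of roughly 1,200 nucleotides is around 70 billion molecules, or roughly 700,000 per cell if a well holds 100,000 cells. Only part of that is taken up, and typically only a few percent or less escapes from endosomes. That leaves, as a rough estimate, thousands to perhaps tens of thousands of cytoplasmic copies, compared with a few hundred thousand endogenous mRNAs and millions of ribosomes. This is a small added load, so output should remain approximately proportional to uptake. Dye trapped in endosomes contributes to the denominator, but the trapped fraction is the same in both lines under your assumptions.

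Your normalization should therefore hold. At the same harvest time and detector settings, expect HeLa to show about twice the background-subtracted green and twice the AF647 signal, with a HeLa-to-HepG2 ratio of ratios close to 1, correctly reflecting their equal IRES activity.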